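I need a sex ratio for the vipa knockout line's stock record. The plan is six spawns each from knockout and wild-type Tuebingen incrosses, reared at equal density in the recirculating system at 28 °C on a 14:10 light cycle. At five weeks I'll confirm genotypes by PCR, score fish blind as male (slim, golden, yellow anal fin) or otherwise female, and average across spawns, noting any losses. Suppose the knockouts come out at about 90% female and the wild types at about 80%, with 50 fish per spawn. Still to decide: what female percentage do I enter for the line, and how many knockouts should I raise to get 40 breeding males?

Let's look at what "otherwise female" collects. At five weeks, zebrafish are juveniles whose gonads are often still differentiating. Golden colour and a yellow anal fin generally become dependable at around three months, so we would count most immature males as female. Tuebingen ratios vary, but 80% female in our wild types fits that error well.

Could we correct against the wild types? If they are really half male, we have recognised only 40% of their males, which would make the knockouts 25% male. But that assumes both genotypes colour up at the same rate. A knockout that delays growth or androgen production could score 90% female with a perfectly even sex ratio.

So we enter no female percentage yet, and we don't use the apparent requirement of 400 fish. We keep these cohorts and rescore at three to four months, using the genital papilla, egg or sperm release, and gonad histology on a subset, with an undetermined category. We also test whether the males breed. The number to raise is then 40 divided by the product of survival, adult male fraction and fertile fraction. Purely as an illustration, 90% survival, 25% males and 80% fertility would require about 220 fish.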